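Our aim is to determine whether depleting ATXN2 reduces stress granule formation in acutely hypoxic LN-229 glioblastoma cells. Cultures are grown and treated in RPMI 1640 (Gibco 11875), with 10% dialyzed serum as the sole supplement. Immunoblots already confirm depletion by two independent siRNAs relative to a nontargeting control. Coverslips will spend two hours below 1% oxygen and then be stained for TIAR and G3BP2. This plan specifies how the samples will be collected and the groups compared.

Cells will remain in their culture medium throughout. A preliminary change is warranted when a medium supplies sodium pyruvate, which can suppress hypoxic granules in every group and so conceal a knockdown effect. This RPMI formulation has none, and dialysis depletes small metabolites from the serum, so the standard comparison applies.

**Design.** Each of the three siRNA groups will be tested under hypoxia and normoxia in three independent transfections. An arsenite-treated coverslip will accompany each batch solely as a staining control.

**Exposure.** Half the medium will be withdrawn from all wells immediately before treatment. The chamber will receive a ten-minute flush of nitrogen containing 5% CO2, repeated halfway through the two hours. Runs that fail to reach less than 1% oxygen will be repeated. Coverslips will be fixed directly on removal, in balanced order, because 15–30 minutes of reoxygenation can erase the response.

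**Scoring.** An observer unaware of group identity will assess about ten fields, covering no fewer than 100 cells, for each condition in each transfection. A granule is defined as a cytoplasmic focus labeled by both antibodies, and a positive cell has at least one. Detection thresholds will be the same for all groups.

**Analysis.** The primary outcome is the percentage of positive cells under hypoxia minus the matching normoxic percentage. Each targeting siRNA will be compared with the nontargeting control by analysis of variance, with transfection as a block and Dunnett's adjustment. The transfection is the unit of replication. Granules per positive cell will be a secondary outcome.

**Interpretation.** We will report differences with 95% confidence intervals and identify the medium used. Provided that control cells respond clearly to hypoxia and normoxic cells stay negative, a reduction with both siRNAs will support a role for ATXN2 in granule formation.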